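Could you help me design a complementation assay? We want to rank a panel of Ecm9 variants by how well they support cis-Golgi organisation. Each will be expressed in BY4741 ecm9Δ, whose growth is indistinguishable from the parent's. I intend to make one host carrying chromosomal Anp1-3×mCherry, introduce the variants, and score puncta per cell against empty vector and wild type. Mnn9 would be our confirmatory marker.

Both of your markers are glycosyltransferases, so one cannot independently confirm the other. They are reduced together in Golgi purified from ecm9Δ, albeit by only one approach. A variant that restored enzyme levels could therefore appear to restore cisternae. Expect difficulty making the host, too. Failed constructions are the sole evidence, stronger for Anp1 than Mnn9, and the cause is unknown.

1. Before cloning variants, tag your candidate and SEC7 in parent and deletion in parallel. Control failure calls for transformation troubleshooting. Failure of just the candidate, in just the deletion, calls for trying another marker or tag.
2. Consider Yol107w-3×EGFP as a starting point. It can be made in this mutant but is not established for cis imaging. Check its overlap with Anp1 in wild type, which tests only its normal location.
3. Compare total and punctate fluorescence between strains, because dim or dispersed signal undermines counting.
4. Replace Mnn9 with a second cis marker that is not a glycosyltransferase, checked the same way.

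Rank variants for structural rescue only where both markers agree, and present that as support rather than proof.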